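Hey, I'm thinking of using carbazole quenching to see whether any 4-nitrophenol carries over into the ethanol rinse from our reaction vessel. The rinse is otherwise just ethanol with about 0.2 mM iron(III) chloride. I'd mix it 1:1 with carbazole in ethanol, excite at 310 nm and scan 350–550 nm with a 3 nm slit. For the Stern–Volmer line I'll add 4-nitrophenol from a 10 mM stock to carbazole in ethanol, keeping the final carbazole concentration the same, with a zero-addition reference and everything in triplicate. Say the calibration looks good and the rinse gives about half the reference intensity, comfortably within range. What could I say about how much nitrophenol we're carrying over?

The iron(III) chloride is in your rinse but missing from your standards, and in ethanol it absorbs both at 310 nm and over carbazole's emission around 350–370 nm. After mixing you'll have 0.1 mM. That's too little for much collisional quenching, but with absorption coefficients of roughly a few thousand per molar per centimetre, it gives an absorbance of a few tenths in a 1 cm cuvette. Losing that much excitation and emission light could cut the signal by something like a third to two thirds.

So the iron alone could explain your halved intensity, and you couldn't say that any nitrophenol had carried over. However good the calibration looks, it would overestimate the amount.

Run carbazole with 0.1 mM iron(III) chloride and no nitrophenol to see how much of the drop that reproduces. If the iron level is well known and steady, match it in the reference and every standard. If it varies, or you need to detect traces, measure the nitrophenol by HPLC with UV detection instead.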